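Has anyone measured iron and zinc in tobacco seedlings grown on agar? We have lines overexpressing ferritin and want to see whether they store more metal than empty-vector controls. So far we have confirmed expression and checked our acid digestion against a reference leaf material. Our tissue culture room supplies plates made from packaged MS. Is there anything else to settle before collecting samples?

Settle what goes into those plates. Packaged MS sometimes departs from the published recipe by including citrate, with 50 µM in one case. This chelator can decrease seedling iron and make genotypes diverge in zinc, which digestion checks cannot detect.

Weigh out the individual salts for your baseline, then treat citrate as its own factor at 0, 50 and 100 µM, holding pH constant. Raise every line at every level and divide its metal content by the matching control's. Support is thin and comes from Arabidopsis, but steady ratios would suggest citrate matters little in your tobacco.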